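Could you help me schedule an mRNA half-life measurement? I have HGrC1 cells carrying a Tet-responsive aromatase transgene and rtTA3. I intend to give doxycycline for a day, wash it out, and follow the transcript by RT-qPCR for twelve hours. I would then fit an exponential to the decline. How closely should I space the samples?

Washout probably won't stop transcription. HGrC1 expresses tTA from its Tet-Off immortalization, and tTA drives your promoter once doxycycline leaves, so the fit would not measure decay. Expect abundant transcript throughout, though that inference needs checking.

First compare never-treated and treated cells. Calculate ΔCt as transgene Ct minus reference Ct, and induction as 2^(untreated ΔCt − treated ΔCt). Abundant RNA with a ratio near one suggests there is no off state. In that case, move to a cumate switch or a tTA-free host, and verify shutoff before choosing sampling intervals.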